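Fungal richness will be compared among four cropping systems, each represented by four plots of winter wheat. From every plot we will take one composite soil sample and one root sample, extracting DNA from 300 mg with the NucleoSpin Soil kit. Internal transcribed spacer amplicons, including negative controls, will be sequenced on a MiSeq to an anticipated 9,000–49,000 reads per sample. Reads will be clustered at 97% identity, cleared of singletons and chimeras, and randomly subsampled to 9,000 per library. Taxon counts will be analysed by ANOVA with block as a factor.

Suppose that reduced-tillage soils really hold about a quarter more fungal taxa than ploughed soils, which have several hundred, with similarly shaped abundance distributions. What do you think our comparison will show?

I'll follow a rare fungus from the field. Coring breaks its hyphae, and it then waits in a bag, where days of warmth could let fast-growing moulds dilute its share. With ordinary chilling and prompt freezing, its DNA reaches extraction much as it was, whether or not the fungus survives. It must then land in the 300 mg portion, lyse and amplify, hurdles that should be similar under both tillage regimes.

Next its sequence faces the draw down to 9,000 reads, which discards over 80% of the largest library. Could that erase the difference? At one part in a thousand, my fungus expects nine reads and is almost certain to appear. At one in ten thousand, it still has about a 60% chance of being drawn. Some rare taxa will vanish, but similarly shaped distributions mean that both soils lose comparable fractions, with the richer losing slightly more. To flatten the contrast, nearly all the extra taxa would have to lie below detection, which doesn't fit several hundred taxa with similar abundance distributions. Equal depth also stops larger libraries from looking artificially rich.

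I therefore expect the comparison to show higher richness in reduced-tillage soil, by roughly 15–25%, with absolute counts below the true totals. If plots vary by around 10%, as a rough assumption, the blocked ANOVA has a good chance of detecting this, especially with a planned tillage contrast. I'd keep the subsampling and analyse roots separately, since they need not follow the soil.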